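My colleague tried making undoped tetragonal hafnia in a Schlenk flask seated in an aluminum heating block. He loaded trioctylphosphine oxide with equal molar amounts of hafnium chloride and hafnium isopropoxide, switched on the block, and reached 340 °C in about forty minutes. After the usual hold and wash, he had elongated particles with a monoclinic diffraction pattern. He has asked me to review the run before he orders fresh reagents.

His reagents are probably fine, because this is the expected product when they warm up together with the solvent. A block carries them slowly through 200–340 °C just as a mantle does, and rods most likely nucleate during that passage.

The essential correction is the moment of addition. He should heat 10 g of degassed trioctylphosphine oxide by itself under argon until a probe in the liquid reads 340 °C. Meanwhile, 2 mmol of each precursor should be mixed in the glovebox and sealed in a vessel that fits the flask. He should then empty it in one motion into the rapidly stirred solvent, against an argon counterflow. The flask needs a shield and an open vent path to the hood for the burst of flammable, corrosive vapor. Adding at 390 °C also gives tetragonal dots, only a little smaller.

I would try a two-hour hold and refine it with aliquots. He should then repeat the diffraction and measure particle shapes at low electron dose. An aspect ratio of 2 or more should send him back to check the temperature during addition.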